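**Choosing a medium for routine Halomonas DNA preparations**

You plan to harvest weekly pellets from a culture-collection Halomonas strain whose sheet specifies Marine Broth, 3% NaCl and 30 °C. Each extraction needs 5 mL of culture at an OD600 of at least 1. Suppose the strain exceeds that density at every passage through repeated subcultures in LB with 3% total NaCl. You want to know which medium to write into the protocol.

**What to consider.** A low listed salt level deserves a look when Halomonas is first moved into LB. About a fifth of strains fail there at their recommended NaCl, and most of them are Marine Broth strains listed at 5% or less. Bringing NaCl alone up to 8% rescues roughly three quarters of these low-salt failures. For that reason, an untried strain is normally started at 8%, with 2% as the fallback.

**Assessment.** Your strain delivers the cells you need in 3% LB, passage after passage. Repeated transfer also dilutes away any original medium, so carried-over Marine Broth cannot be sustaining it. There is no failure to rescue, and a denser culture is unnecessary for this extraction.

**Procedure.**

1. Dissolve 10 g tryptone, 5 g yeast extract and 30 g NaCl per litre, and sterilise the medium. With a premix that supplies 10 g NaCl per litre, add only 20 g more.
2. Grow the preculture in this same medium at 28 °C, the nearer of the usual 28 °C and 37 °C settings to the listed temperature.
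3. Whenever you restart from frozen stock, inoculate the original medium alongside as a viability control. Allow up to 14 days before calling a revival unsuccessful, since a clear tube after one night is common in this genus.
4. Subculture into fresh 3% LB at a starting OD600 of 0.05, using sterile 3% LB as the blank.
5. Incubate with shaking until the OD600 reaches at least 1, then pellet 5 mL for extraction.
6. Record the base medium and total salt together, so that the next user does not mistake the recipe for ordinary LB.

**Decision.** Write LB with 3% total NaCl into the protocol and begin the weekly harvests.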